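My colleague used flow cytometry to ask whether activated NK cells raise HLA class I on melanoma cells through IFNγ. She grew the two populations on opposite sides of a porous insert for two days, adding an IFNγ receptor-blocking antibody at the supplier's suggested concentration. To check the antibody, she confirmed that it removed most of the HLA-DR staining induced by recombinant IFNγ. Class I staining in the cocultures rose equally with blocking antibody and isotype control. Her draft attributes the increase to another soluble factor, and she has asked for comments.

The conclusion is premature, because the antibody was validated on HLA-DR and the claim concerns class I. Two outputs of one receptor can saturate at very different ligand doses. If class I needs much less IFNγ, the signal that escapes the antibody could sustain it fully while HLA-DR collapses. Whether this happens in her line is unknown, but she can find out.

First, she should titrate IFNγ and stain for both proteins at two days, continuing the dilutions until class I matches untreated cells.

Second, she should locate the antibody-treated HLA-DR signal on the HLA-DR curve. The corresponding dose estimates the residual IFNγ activity, and the class I curve shows what that dose would do. For a simple competitive blocker, effective ligand is L/(1 + B/K), where L is the ligand concentration, B the blocker concentration and K its dissociation constant. Antibodies may depart from this, so the empirical estimate is preferable. The residual must lie near the foot of the class I curve.

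Third, and most important, she should titrate the antibody against an IFNγ dose that fully induces class I and covers what the NK cells plausibly deliver. The working concentration is one that keeps class I itself near baseline without harming the cells.

Fourth, she should repeat the experiment with melanoma cells alone, in coculture and with recombinant IFNγ, giving each either blocking antibody or isotype control.

Finally, she should knock down IFNγ in the NK cells and measure the protein in lysate and medium, remembering that a small remainder may still saturate class I. If only knockdown works, incomplete blockade and off-target effects both need consideration.

If coculture induction survives verified class I blockade, the data support independence from this receptor in her system. Until then, the draft should say that adequate blockade was not shown and IFNγ may still contribute.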